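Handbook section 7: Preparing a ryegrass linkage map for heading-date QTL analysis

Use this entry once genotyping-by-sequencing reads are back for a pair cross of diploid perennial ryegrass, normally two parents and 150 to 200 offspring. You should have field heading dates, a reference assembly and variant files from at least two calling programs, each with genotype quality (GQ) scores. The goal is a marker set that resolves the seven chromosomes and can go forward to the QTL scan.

1. **Start from each program's complete file.** Excess heterozygote calls mostly create false SNPs at monomorphic sites. Comparing only shared, segregating markers conceals them, and a high GQ cutoff can leave thousands behind.

2. **Clean the data.** Exclude unrelated and poorly sequenced plants, repeats, and sites fixed for the alternative allele, which would distort the counts. After GQ filtering, require calls in about 80% of plants or more.

3. **Summarize each site.** With n called plants, heterozygosity is Ho = heterozygotes/n, and minor allele frequency is MAF = minor allele copies/(2n).

4. **Assign classes and tally errors separately.** Family statistics are safer than two parental calls, which can be absent or wrong. Watch the first row most closely, because otherwise similar callers can differ there by an order of magnitude.

| Ho | MAF | Cross | Errors |
|---|---|---|---|
| <0.2 | Any | AA×AA | All calls with the minor allele |
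| 0.2–0.8 | ≤0.37 | AA×Aa | Minor-allele homozygotes, inconsistent parents |
| 0.2–0.8 | >0.37 | Aa×Aa | Homozygous parents |
| >0.8 | Any | AA×aa | Homozygous offspring, heterozygous parents |

5. **Repeat over several cutoffs.** GQ scales differ among programs, so choose at matched yield, meaning the number of calls in the two middle rows. Graph first-row and middle-row errors separately against yield. Graph last-row errors against that row's calls, remembering that a bias toward heterozygotes flatters a caller there.

6. **Export sites with Ho around 0.4–0.6 and consistent parents.** This removes most spurious SNPs whichever program you chose. Widen the window for small families, where sampling scatter is greater.

7. **Verify before scanning.** Ho should cluster near 0, 0.5 and 1, mappable MAF should peak near 0.25 and 0.5, and linkage groups should match the seven chromosomes. Some errors will survive, because these classes cannot reveal falsely heterozygous offspring at mappable sites.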